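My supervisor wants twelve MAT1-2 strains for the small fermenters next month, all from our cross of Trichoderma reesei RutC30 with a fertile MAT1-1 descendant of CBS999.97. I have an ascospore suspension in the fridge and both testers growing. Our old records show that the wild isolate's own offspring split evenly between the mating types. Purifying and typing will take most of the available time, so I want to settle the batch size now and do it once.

My reflex is to double the target and purify 24, but that assumes both types survive equally. The even split in the wild isolate cannot vouch for a cross involving RutC30, with its mutagenesis and rearranged chromosomes. From this pairing I should expect roughly one MAT1-2 in four, or six from 24, however randomly I pick. Talk of MAT1-2 being favoured among good producers describes enrichment over that low starting share.

I will take p from unselected progeny of our own cross if anyone has counts. Otherwise I will provisionally use 0.25 and find the smallest n satisfying np − 1.645√(np(1−p)) ≥ k − 0.5. With k = 12, that means 70 viable isolates for about 95% assurance, or 89 at a pessimistic 0.20. I will aim for 89, divide by our establishment rate, and pick every germling on each plate used.

The quarter comes from a single parental pair, so I will check it against my own tester results and freeze the remaining spores in case I fall short.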